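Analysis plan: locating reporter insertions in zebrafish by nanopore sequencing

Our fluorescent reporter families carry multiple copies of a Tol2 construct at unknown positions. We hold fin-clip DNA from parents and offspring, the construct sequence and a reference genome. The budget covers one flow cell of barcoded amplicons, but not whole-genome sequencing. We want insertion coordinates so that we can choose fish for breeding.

**Rationale.** We will enrich construct ends by linear amplification, allow a degenerate walker to bind briefly, and reamplify from a shared tail. A tally of genomic walker sites would predict mostly useless amplicons and argue for ligation or nesting. However, an enriched junction requires a single inefficient walker event, and an unrelated fragment requires two. We therefore expect discrete products to be junctions, whichever instrument reads them. The permissive cycle count is the critical setting, because reamplification roughly preserves the ratio established in round one.

**Preparation.**

1. The outward construct primer will have 26–32 matching bases, a melting temperature of at least 65°C and a 19-base 5' tail.
2. Four walkers, tested individually, will carry that tail followed by ten degenerate bases and a GC-rich six-base palindrome.
3. Taq reactions will contain 40 ng DNA, 0.2 µM construct primer and 0.3 µM walker.
4. Twenty cycles with annealing and extension at 72°C will be followed by **two permissive cycles at 58°C**. We will not add more to raise library yield.
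5. Products diluted 20-fold will undergo 25 two-step cycles at 70°C with 0.4 µM tail primer.
6. Amplicons will be purified and barcoded. Reading individual molecules replaces cloning.

**Controls.** Each starting primer will also be run alone and reamplified. Faint smears are acceptable. Bands or heavy smears from the walker will trigger a repeat with one permissive cycle, with nesting reserved for persistent background. Bands from the construct primer will be examined for inverted copies or mispriming.

**Calling insertions.** Accepted reads must continue past the primer through the construct's end into genomic DNA. We will map these flanks and check offspring sites against their parents. If confirmed sites drop out, we will lower the linear-phase annealing temperature.

**Limits.** Support comes from maize transposons only. Single-copy fish may give more background, and insertions may be missed. Locus-specific PCR will confirm sites in chosen breeders.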